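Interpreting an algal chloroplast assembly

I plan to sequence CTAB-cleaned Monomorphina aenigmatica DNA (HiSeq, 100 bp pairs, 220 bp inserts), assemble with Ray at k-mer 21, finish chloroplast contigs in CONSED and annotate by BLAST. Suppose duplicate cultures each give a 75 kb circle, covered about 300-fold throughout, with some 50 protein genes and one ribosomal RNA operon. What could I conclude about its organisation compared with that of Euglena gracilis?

The comparison turns largely on repeats, because Euglena gracilis has a chloroplast genome of about 143 kb with three tandem ribosomal RNA operons and an extra 16S gene. Your 21-mers and 220 bp inserts cannot span an operon, so Ray could merge near-identical copies, and duplicate cultures would reproduce the error. However, the reads from every copy would then pile onto one sequence. Two copies would give about 600-fold coverage and three about 900-fold. You have about 300-fold throughout, which argues strongly against collapse.

Could the preparation conceal that excess? CTAB removes polysaccharides and recovers long DNA with little regard to sequence. Shearing and size selection sample the molecule broadly. Library amplification and cluster formation do introduce base-composition bias, but they would have to remove half or two-thirds of the reads over precisely the operon, bringing it level with its neighbours. The operon has moderate GC content within an AT-rich genome, so it is more likely to be slightly favoured than depleted. Finishing in CONSED could force a false join, but that should leave discordant read pairs, which you can inspect at the closure and operon flanks.

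BLAST has its own blind spot, since euglenoid genes can be split into short exons by many introns, and small or divergent genes are easily missed. That could alter your tally by several genes, so an apparent absence needs a targeted search before you call it a loss. It would not change the genome length or operon count.

You could conclude that M. aenigmatica has a circular-mapping chloroplast genome about half the size of that of E. gracilis, with a single ribosomal RNA operon in place of the tandem array and a broadly similar protein gene complement. The two extra operons explain only roughly 12 kb of the 68 kb difference, so most of the rest probably lies in introns and other non-coding DNA. Your exon annotation and a gene-order alignment would establish that and reveal any rearrangements.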